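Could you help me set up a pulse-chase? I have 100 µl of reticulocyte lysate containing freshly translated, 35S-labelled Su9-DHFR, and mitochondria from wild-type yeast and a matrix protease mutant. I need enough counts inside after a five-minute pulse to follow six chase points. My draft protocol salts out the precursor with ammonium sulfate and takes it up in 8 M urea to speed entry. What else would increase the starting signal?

Drop the salting-out and the urea, and use the translation as it is. Unfolding sounds helpful, but with a strong presequence like Su9 this treatment can reduce uptake. The likely explanation is loss of targeting factors supplied by the lysate, although that mechanism is better supported for Oxa1 than for Su9.

For each sample, warm about 50 µg of mitochondria at 30°C for ten minutes in import buffer with 2 mM each of ATP and NADH. Start the pulse by mixing in undiluted lysate. Raise the lysate from 1% of the volume, adjusting the mitochondria too, until loading levels off. After five minutes, dilute tenfold with ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.

Before the full chase, try equal portions of your translation with and without denaturation. Treat both with 100 µg/ml proteinase K for 30 minutes on ice, and include samples lacking membrane potential to reveal protease-resistant DHFR left outside. Pick whichever gives the greater absolute protected mature signal, since that also accounts for material lost during precipitation.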